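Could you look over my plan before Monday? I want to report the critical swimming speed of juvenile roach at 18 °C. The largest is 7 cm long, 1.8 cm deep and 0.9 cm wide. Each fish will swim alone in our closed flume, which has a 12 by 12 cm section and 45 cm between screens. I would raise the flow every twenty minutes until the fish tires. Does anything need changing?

Your flume is suitable as it stands. Trouble arises when a fish fills much of the cross-section: near 9%, critical speed can read a fifth to a quarter low despite ample tail room, and the standard correction restores little. That is why we aim below 5% as a precaution, and near 2% for accuracy. Your largest roach presents π × 1.8 × 0.9 / 4, or 1.3 cm², which is under 1% of 144 cm². It also has over six body lengths to move in. Calibrate the flow, run your increments and report the speeds as usual.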